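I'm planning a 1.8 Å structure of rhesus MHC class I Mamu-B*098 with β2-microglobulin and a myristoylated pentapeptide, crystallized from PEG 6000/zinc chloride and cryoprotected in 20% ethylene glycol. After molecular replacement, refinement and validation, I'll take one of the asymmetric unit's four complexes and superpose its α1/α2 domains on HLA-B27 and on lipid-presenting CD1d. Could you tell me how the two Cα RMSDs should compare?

If I imagine this comparison coming out wrong despite good validation, I'd look first at the choice of copy, since refinement statistics wouldn't tell me whether it was representative. Crystal contacts, including zinc bridges, can bend loops or nudge a helix. However, copies of a class I platform typically agree within roughly 0.2–0.5 Å, and reversing the ranking would take a distortion of an ångström or more across much of the domain. That is unlikely, and superposing the four copies will readily show the actual spread.

I'd also consider the alignment, because software that discards poorly matching residues can make CD1d look deceptively close. That can narrow the gap, so I'd use the same settings for both and report the number of matched Cα atoms.

Does carrying a lipid make the backbone CD1-like? Mamu-B*098 is a classical class I molecule, closely related in sequence to HLA-B, and side-chain changes within a pocket can accommodate a myristoyl chain. CD1d is a distant relative, with differently positioned helices enclosing a deeper, narrower groove.

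I therefore expect a clearly smaller RMSD against HLA-B27, roughly 0.6–1.1 Å over nearly all 180 residues, compared with roughly 2–3 Å over fewer matched residues for CD1d. Any well-ordered copy should give that ranking.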